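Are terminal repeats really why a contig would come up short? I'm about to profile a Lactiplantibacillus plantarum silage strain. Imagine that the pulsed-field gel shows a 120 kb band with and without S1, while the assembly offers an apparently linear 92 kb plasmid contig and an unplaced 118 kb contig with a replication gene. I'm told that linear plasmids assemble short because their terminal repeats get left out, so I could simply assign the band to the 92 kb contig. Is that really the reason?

**Best answer.** It is a possible reason that hasn't been demonstrated. An apparently linear plasmid can assemble roughly a quarter below its gel estimate, so your two contigs could belong at the same position whatever the cause.

That makes the 118 kb contig important. In some lactobacilli, a circle can stay in the well until S1 opens it, then run on top of another plasmid, which is a reason to check yours.

Try outward PCR from that contig's ends and sequence any junction. Make a unique probe for each candidate, exclude cross-hybridization, and blot equally loaded untreated and S1 lanes together with their wells. If one signal moves from the well to the other's band, count two plasmids.

A signal banding in both lanes doesn't establish linearity. For that, cut the plasmid once, well away from its proposed ends. Expect one full-length product from a circle, or two shorter products from a linear molecule, with perhaps only one detected by your probe. Assign the band to whichever contigs hybridize there, and state an exact count once blots and assembly match.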